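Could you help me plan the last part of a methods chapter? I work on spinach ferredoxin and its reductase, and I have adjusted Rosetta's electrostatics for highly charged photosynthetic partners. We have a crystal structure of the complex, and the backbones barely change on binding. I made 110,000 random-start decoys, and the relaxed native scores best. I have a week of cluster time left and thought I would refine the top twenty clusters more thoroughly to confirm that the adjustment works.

Spend that week searching for new competitors. Those twenty clusters cannot tell you about basins your short trajectories never entered, so a faulty adjustment could survive any amount of polishing.

1. Set up unbiased, low-resolution, rigid-body replica exchange in RosettaScripts. Pilot three temperatures, from mostly bound to mostly unbound, aiming for 25% swap acceptance.
2. Penalise centre separation harmonically beyond the sum of the partners' largest centre-to-surface distances plus 8 Å.
3. Run four independent simulations of five million steps, attempting swaps and saving every 1,000. Cap the contact reward at −10 in two.
4. Drop the hottest level and interchain scores above +10. Refine everything else.
5. Superimpose the same monomers on the crystal complex, refine identically 1,000 times, and plot interface energy against interface RMSD for both sets.

Report a provisional pass only if replicas repeatedly bind and unbind, the runs populate the same regions, and the native stays clearly lowest. Report failure if another basin is clearly deeper. Otherwise, call the result inconclusive.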